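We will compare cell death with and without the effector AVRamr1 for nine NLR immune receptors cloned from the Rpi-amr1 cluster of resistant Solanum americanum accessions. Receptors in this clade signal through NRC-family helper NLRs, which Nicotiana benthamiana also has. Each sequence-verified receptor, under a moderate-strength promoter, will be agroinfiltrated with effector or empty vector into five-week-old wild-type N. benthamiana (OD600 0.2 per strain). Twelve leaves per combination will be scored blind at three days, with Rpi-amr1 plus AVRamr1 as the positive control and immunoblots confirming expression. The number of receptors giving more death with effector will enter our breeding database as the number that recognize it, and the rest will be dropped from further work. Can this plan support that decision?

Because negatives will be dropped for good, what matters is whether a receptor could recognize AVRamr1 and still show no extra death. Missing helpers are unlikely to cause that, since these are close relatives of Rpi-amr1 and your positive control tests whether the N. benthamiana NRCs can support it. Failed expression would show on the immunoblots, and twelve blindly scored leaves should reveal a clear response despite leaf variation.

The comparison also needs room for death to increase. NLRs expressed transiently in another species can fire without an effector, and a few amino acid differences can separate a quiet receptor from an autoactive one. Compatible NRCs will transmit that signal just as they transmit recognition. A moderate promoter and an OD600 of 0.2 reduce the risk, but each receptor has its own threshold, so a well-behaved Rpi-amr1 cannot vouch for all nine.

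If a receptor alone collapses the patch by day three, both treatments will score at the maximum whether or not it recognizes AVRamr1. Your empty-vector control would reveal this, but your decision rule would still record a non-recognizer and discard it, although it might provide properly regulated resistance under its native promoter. What is needed, then, is a way to remove the background while preserving the response. Both run through NRCs, but they need not run equally through every NRC. A sensor might trip a foreign helper spontaneously while activating its own species' helper only after recognition. In that case exchanging the helpers would separate the two signals, where lowering the dose might not.

Logic only makes this a candidate explanation, and the rest has been observed experimentally. Receptors from this cluster frequently kill N. benthamiana unaided, and modest expression does not reliably prevent it. Exchanging the resident helpers for S. americanum NRC2 can cure the problem, though how widely that holds is uncertain.

Your plan would therefore probably undercount, and cannot justify dropping the rest. Hold back every receptor that kills with empty vector, and compare it again with and without AVRamr1 in nrc2/3/4 knockout leaves supplied with S. americanum NRC2. The patches lacking effector will show whether each new pairing is quiet, and Rpi-amr1 with AVRamr1 will show whether the helper functions. Call a receptor negative only when both conditions are met, and label the count provisional while any remain unreadable.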